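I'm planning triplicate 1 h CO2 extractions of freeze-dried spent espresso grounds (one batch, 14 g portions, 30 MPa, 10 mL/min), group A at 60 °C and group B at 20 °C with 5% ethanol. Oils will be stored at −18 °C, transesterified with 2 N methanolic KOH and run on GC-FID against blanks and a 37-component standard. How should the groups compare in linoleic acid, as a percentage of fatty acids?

At 30 MPa, your CO2 will be supercritical at 60 °C and a compressed liquid at 20 °C, but both are dense solvents for coffee oil. Most of its fatty acids sit in triglycerides, dominated by linoleic and palmitic acids, so the percentage will move only if one condition favours lipids of a different composition.

Ethanol could do that by recovering more polar lipids, and an incomplete extraction could slightly favour lighter triglycerides. However, coffee's main triglycerides are similar in size and polarity, and linoleate and palmitate often share the same molecule, leaving little scope to separate them. As a rough illustration, even if extra polar lipids supplied 5% of group B's fatty acids and were ten percentage points poorer in linoleate, the total would shift by only half a point. Extra caffeine or phenolics would add extract mass without entering the fatty acid total.

Methanolic KOH also leaves free fatty acids as soaps, so you will be measuring the esterified pool. That would distort the comparison only if free acids were abundant, very different in composition and unequally recovered, an unlikely combination with one batch of grounds.

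Expect essentially the same linoleic acid share in both groups, roughly 43–46% of fatty acids and probably within one or two points of each other, with palmitic acid next at roughly a third. Oil yield and extraction rate may differ noticeably, but the fatty acid profile should barely change, and your plan is suitable for showing that.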